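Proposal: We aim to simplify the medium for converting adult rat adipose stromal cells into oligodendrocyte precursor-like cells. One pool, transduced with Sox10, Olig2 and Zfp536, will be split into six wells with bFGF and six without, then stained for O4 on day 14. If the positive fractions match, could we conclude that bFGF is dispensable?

Review: Unequal transduction is no concern, since both arms come from one pool. My reservation is that a single marker defines success, far from the tissue where it earned its reputation. In new circumstances, other cells often share such a label. The white-cell marker CD45, for instance, turns up on some circulating tumor cells, probably by transfer, and gets them discarded as blood cells.

Your error would be one of inclusion. Sox10 alone makes these stromal cells proliferate and display O4 without fully converting. Matching fractions could therefore conceal a real need for bFGF, especially on day 14, since converted cells first emerge at three to four weeks.

Please fix plates at four and six weeks, and compare the percentage of cells with myelin-associated glycoprotein (MAG), a small soma and branched processes. MAG is absent from the starting cells and arrives unusually early in this system. Include vector-only wells to set its threshold, and Sox10-only wells as a baseline. Do not substitute MBP, MOG, CNPase or O1, which are detectable before any treatment.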